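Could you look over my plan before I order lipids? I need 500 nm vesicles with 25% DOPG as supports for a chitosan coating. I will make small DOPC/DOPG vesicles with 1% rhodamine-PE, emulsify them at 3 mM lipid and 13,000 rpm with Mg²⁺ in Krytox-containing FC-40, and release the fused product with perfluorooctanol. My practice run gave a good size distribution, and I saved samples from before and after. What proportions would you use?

Most people would start at 25% DOPG, but you could finish near 50%, because fusion and release preferentially lose DOPC and dye. Have your saved samples analyzed by LC-MS with internal standards. Take each lipid's after/before ratio relative to DOPG's as its retention, then mix in proportion to target divided by retention. With a provisional one third for DOPC and dye, you would use 10% DOPG, 88.8% DOPC and 1.2% dye. This is an untested estimate, so also try 7% and 14% DOPG, and choose by measured final composition.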